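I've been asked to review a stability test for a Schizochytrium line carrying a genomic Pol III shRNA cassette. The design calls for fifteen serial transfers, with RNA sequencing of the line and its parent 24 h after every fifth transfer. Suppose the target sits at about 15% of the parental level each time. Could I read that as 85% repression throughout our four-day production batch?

Every one of those libraries would come from a day-old culture. Their agreement would tell me that early silencing survives passaging. Holding through a single long batch is a separate property, and in this organism knockdown can slip as a culture gets older even though the cassette stays put. More transfers or deeper sequencing wouldn't reveal that.

So I need samples along one production run. I'll take 24, 60 and 96 h from this line and, if available, two independent sister transformants, each paired with the parent at that age. RT-qPCR will do, provided my reference gene is level across growth phases. Repression is one minus the normalized line-to-parent ratio.

I can't guess the late figure, since the size of the loss isn't established and this target might hold perfectly well. If it slips enough to hurt the process, fission yeast RNA-dependent RNA polymerase is worth a side-by-side test, including growth and titer, as its benefit is known only for a reporter.

I'll sign off on stability across passages and leave the production claim until the 96 h samples are read.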